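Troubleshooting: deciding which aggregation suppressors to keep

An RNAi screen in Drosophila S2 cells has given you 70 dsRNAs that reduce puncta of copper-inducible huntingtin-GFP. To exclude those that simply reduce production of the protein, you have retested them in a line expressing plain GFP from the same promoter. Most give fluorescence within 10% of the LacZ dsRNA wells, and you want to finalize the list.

The usual rule passes anything that matches LacZ. However, LacZ dsRNA may itself lower expression, possibly through one chance match to a host transcript, so equally dim hits would pass. Tight replicates cannot expose this.

Run LacZ beside untreated cells and an unrelated control dsRNA, induced identically, and compare per-cell fluorescence across independent experiments. If all agree well within 10%, keep your list. If only LacZ is low, replace it and retest the hits in both lines. If both controls are equally low, suspect dsRNA treatment generally and keep a dose-matched baseline.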